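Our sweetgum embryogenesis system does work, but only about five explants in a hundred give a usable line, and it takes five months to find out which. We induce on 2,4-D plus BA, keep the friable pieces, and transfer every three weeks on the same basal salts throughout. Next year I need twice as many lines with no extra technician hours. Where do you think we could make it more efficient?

I'd put the effort into better starting material and earlier culling. Going from five to ten percent would double your lines, and dropping hopeless cultures sooner frees the hours to plate more if it doesn't.

In sweetgum, seed family and developmental stage strongly affect induction. Check your records by mother tree and collection date, then put most explants into the best combinations, keeping enough families for the diversity you need. Immature seed is the usual choice, so switch if you're using mature seed. Make two or three collections a week or two apart, cutting a few fruits open to record embryo stage. If you must clone selected adult trees, use male inflorescences from buds before they open.

Next, look at what you keep. Friability alone also selects ordinary callus, so you may be maintaining many duds. Photograph cultures at six to eight weeks and look for granular clusters of small, dense cells. At eight to ten weeks, put a piece of each candidate on hormone-free medium and check for embryos a month later. Keep the rejects from one batch to learn how many late responders you'd lose before making this your culling rule.

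Transfers are probably your largest labor cost. Try five or six weeks between them during induction on half the plates, which would cut that handling by 40 to 50 percent. Keep the shorter interval for proliferating lines or anything browning.

Using the same salts throughout isn't a fault in itself, so I'd limit medium work to one comparison, split within families. Test your current medium against modified Blaydes medium with about 2 mg/L 2,4-D, 0.25 mg/L BA and 1 g/L casein hydrolysate, or against half your 2,4-D if that's already your recipe. At these rates you need roughly 400 to 500 explants per treatment to detect a doubling reliably.

Finally, cryopreserve good lines early if you can, since that saves maintenance and protects their embryogenic capacity.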